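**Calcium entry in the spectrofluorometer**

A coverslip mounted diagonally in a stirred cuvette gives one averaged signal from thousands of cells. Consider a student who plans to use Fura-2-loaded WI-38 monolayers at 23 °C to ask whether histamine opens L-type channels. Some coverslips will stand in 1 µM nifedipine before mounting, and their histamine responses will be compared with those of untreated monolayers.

Nifedipine at 1 µM elevates the Fura-2 signal of WI-38 cells without any agonist. This is known from microscopy and should be anticipated in a cuvette, where pretreatment would disguise it as baseline and distort the apparent block.

The student should therefore record first and add the drug second. If it produces a rise that vehicle does not, it is omitted. Depolarisation with about 50 mM KCl, substituted for NaCl, is worth trying next, although its superiority is undemonstrated. An L-type assignment then requires an unrelated blocker, silent alone, that reduces both potassium-evoked entry and the histamine response.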